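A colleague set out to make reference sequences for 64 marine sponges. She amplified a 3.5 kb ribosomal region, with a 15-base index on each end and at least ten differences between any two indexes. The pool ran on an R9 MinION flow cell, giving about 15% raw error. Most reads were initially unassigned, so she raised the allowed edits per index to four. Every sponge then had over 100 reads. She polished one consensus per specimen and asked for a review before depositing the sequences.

Demultiplex again, allowing only two edits per index and requiring both indexes. This matters more than any further polishing, because some of the reads she recovered probably belong to other sponges.

Her setting looks safe, since a tag with four errors should still be closest to its original when tags are ten apart. But these reads can carry more than four errors in a tag, indels can bring tags closer, and a permissive search can match flanking DNA. Consensus calling cannot be trusted to outvote the resulting mixture. Average error can rise roughly tenfold, from a few wrong bases in an amplicon to dozens.

After reassigning the reads, she should do the following.

1. Keep the primer tolerance as a separate setting, filter by quality and length, and recount each specimen.
2. Treat 30 reads as the minimum. Try three edits for sponges below it, and resequence any that still fall short, aiming for 100 or more filtered reads.
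3. Cluster each specimen's reads. Other sponges from the pool suggest index crossover. Organisms living in the sponge may have been amplified too, and stricter matching will not remove those.
4. Rebuild and polish each consensus. Where a well-covered sequence differs from her first version, she should distrust the first.
5. Compare a few with independent references, both counting and ignoring indels. Around 0.1–0.2% error is reasonable.
6. Repeatedly subsample a few well-covered specimens at several depths, and score each consensus against its reference. If error is still falling at her working depth, she needs more sequencing.

The evidence for these exact cutoffs is narrow, and some sponges may be unaffected. She can check by demultiplexing at several tolerances and staying below the one where the share of reads in wrong taxa or unused index pairs jumps. The deposit should wait for the rebuilt sequences.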